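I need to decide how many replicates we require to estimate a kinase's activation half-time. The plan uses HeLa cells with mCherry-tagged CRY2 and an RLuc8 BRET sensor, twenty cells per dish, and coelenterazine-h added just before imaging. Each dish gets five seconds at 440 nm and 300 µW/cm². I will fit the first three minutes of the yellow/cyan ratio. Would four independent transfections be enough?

Before counting dishes, I notice that the reporting reaction receives the same treatment as the pathway. When a treatment alters a step in making the signal, every replicate inherits the same bias. I remember that L-778,123 makes maturing leukaemia cells look stalled, probably by stopping their markers from reaching the surface, although the maturation genes turn on. More samples would only repeat that mistake.

Here the pulse is the treatment and light emission is the vulnerable step. An immediate, artificial ratio jump would probably shorten my fitted half-time, and good agreement between transfections would make me trust it.

That jump is a known property of this system. Our planned 440 nm exposure temporarily reduces RLuc8/coelenterazine-h output and raises yellow/cyan for up to about two minutes. Discarding those frames would cost most of my curve.

So I will first change the stimulus to 100 ms of narrow-band 490 nm light, adjusting from 55 µW/cm² until mCherry reliably relocates. Each transfection will include a pulsed sensor-only dish with substrate, which should show no jump. I will treat four transfections as a pilot, and set the final number from the spread of half-times obtained at 490 nm.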